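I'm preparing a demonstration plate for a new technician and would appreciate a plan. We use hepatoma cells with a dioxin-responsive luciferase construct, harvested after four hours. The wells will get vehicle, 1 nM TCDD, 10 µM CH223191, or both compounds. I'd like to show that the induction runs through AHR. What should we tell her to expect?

Tell her to expect a large drop. CH223191 can mislead with agonists such as SU5416, which may keep most of their signal while still acting through AHR. Your agonist is TCDD, which this antagonist inhibits well, so the standard design is appropriate. Match solvent across wells, repeat on separate days, and calculate the surviving fraction as (combination − antagonist alone) / (TCDD alone − vehicle). A low value in healthy cells supports AHR involvement. Reports on which ligands resist are mixed, so confirm the block on a practice plate.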